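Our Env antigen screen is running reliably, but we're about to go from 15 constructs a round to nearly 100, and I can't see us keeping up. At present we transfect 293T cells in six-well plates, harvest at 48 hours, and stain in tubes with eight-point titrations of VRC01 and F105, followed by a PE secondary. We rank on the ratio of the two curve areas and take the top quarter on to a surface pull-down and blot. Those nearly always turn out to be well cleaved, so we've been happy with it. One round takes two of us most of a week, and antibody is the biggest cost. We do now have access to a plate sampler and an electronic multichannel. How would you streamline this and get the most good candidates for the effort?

I'd move to 96-well plates, use one concentration per antibody, and replace the VRC01/F105 ratio, which may be discarding good constructs. It works when VRC01 is bright, but shielding by the N197 glycan can leave both signals near background on a well-expressed, cleaved Env, even one that VRC01 neutralizes. Blotting only the top quarter would never reveal this.

How often this happens is uncertain, so blot about a dozen constructs from the middle and bottom ranks, including some dim with both antibodies. Pull down with a cleavage-independent antibody that binds them, such as 2G12 or PGT121. If they are poorly cleaved, your filter is earning its keep.

For the new screen, stain with PGT151, which strongly prefers cleaved trimers, and F105. Measure expression with 2G12 and PGT121, since isolates can lack either epitope. Choose the F105 concentration from your existing curves, keeping two if one won't do, and titrate the others once.

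Seed about 20,000 to 25,000 cells per well and transfect the next day with 100 ng DNA, using one well per stain and duplicate transfections. At 48 hours, detach with PBS and EDTA, transfer to V-bottom plates and stain in 30 to 50 µL, keeping your PE secondary and including a viability dye. Collect around 5,000 to 10,000 live cells, with sampler mixing on. Four antibodies in duplicate comes to about ten plates with controls, and eight stains per construct rather than sixteen. If cell recovery is poor, transfect in 24-well plates and split each well.

Put a cleaved Env, an uncleaved Env and mock cells on every plate. Subtract mock, then divide PGT151 and F105 separately by the expression signal, setting cutoffs from controls normalized to the same marker. Require a minimum 2G12 or PGT121 signal, since dim constructs give unstable ratios. Keep those with strong PGT151 and weak F105, whatever their VRC01 staining, and drop strong F105 binders, which are uncleaved or open. Expressed constructs that bind neither may just lack the PGT151 epitope, so check them by blot or with PGT145, which reports on the trimer apex.

Run one previous set of 15 this way before switching. After that, reserve full titrations and blots for the best 10 to 15, plus a few rejects each round to see what you're missing.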